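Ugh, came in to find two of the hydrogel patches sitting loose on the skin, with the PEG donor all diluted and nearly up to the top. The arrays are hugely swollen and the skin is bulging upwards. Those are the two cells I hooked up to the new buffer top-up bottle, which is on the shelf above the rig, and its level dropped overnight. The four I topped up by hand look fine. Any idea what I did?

The raised bottle almost certainly pressurised those two receptors. Every 10 cm of height adds about 1 kPa, so the skin bulged and buffer pushed through the needle holes or past the seal, swelling the arrays and lifting them off. PEG draws up some water too, but your four good cells rule that out as the main cause.

1. Clamp the line and disconnect the bottle. The bulge should ease once the sampling arms are open.
2. Exclude those two cells and repeat with fresh skin and arrays. The other four are usable.
3. Top up by hand, or lower the bottle until its liquid surface is level with the skin.

Before reconnecting it for a real run, test overnight on a cell with pricked spare skin and an empty donor chamber, which should stay dry.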